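How would you know that a neuron had its usual shape if you only ever saw it labelled one way? A genetic line that marks fly neurons can apparently shorten their branches, possibly through toxicity. Beautiful images cannot reveal this, but an independent label can. Any marker carried by a living cell may help shape the picture. That brings me to your plan.

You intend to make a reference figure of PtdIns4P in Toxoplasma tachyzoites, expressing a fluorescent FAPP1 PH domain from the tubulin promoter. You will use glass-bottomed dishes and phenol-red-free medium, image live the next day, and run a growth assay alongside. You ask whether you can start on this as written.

Like the fly anatomist, you would see only cells carrying the marker, with no way to separate its effects from their nature. FAPP1 stands where the fly line did, and secretory membranes where the branches did. Your figure, though, would show something extra.

Strongly expressed tight binders, including FAPP1 and P4M, often generate a bright apical spot that looks like Golgi. It consists of unusually small vesicles holding dense granule cargo, probably because the probe ties up their lipid. Your growth assay will miss it.

Please begin with GOLPH3, which binds more weakly, and group cells by brightness. Stain the cargo GRA3 in these and in probe-free parasites, examining at least 50 vacuoles each in three replicates. Take your figure from the brightness range where granules are as dispersed as in the probe-free cells.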